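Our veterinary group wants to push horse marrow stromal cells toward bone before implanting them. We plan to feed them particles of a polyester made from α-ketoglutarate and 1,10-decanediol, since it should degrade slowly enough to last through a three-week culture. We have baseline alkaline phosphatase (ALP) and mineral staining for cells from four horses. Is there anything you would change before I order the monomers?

Order 1,8-octanediol instead. Hydrolysis frees one diol per α-ketoglutarate, and bone precursors engulf these particles, so tolerability matters more than slow release. Decanediol particles can suppress differentiation and amplify macrophage inflammation, whereas octanediol particles promote differentiation with little macrophage effect.

Melt the monomers 1:1 and stir at 120 °C under vacuum for 36 hours without catalyst. Sonicate your emulsion, because smaller particles tend to work better. Horse cells may respond differently, so test both free diol and finished particles, requiring ALP and mineralization above untreated, diol-only and size-matched PLGA controls.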